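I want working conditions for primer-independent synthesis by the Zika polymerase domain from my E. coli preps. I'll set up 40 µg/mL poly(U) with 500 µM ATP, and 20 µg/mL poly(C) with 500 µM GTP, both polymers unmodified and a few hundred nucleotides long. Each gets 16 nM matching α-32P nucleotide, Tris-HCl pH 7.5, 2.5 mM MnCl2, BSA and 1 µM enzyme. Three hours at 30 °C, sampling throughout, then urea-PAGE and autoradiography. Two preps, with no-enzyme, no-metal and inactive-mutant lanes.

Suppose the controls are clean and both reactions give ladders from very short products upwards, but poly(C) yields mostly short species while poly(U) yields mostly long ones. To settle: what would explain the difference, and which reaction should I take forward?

Before reading the ladders as new RNA, consider whether the enzyme could be adding label to the templates' 3′ ends. Manganese can encourage this, and an inactive mutant would not exclude it because the same active site is responsible. However, your templates are a few hundred nucleotides long, so tailing would put label at template length and above. To mimic ladders rising from very short products, it would need an abundant supply of tiny template fragments, which you have little reason to expect. Tailing might contribute some signal near the top, but de novo initiation and extension explain the continuous ladders much better. The clean mutant lanes also argue against contaminating E. coli polymerases.

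The gel could also distort the comparison. Longer products carry more labelled residues, so intensity overstates their numbers, but this applies to both reactions, which have the same tracer fraction. G-rich products can stay paired with poly(C) or form structures that survive urea, but that would mainly retard them or hold them in the wells. Unless substantial label is stuck there, it will not explain a predominance of short species.

The likeliest explanation is a difference in how readily initiation proceeds to elongation. On poly(C), the enzyme starts chains but often stalls or releases them early, whereas on poly(U) more chains become long. Weak A–U pairing also permits slippage, which can lengthen products, while stable G–C pairing and G-rich structure may hinder extension. The gel does not distinguish these contributions. The twofold difference in template concentration is unlikely to produce such a different pattern.

Take poly(U) with ATP forward under your stated conditions, choosing an incubation time within the linear part of your time course. It is the better reaction for measuring sustained primer-independent synthesis, although product length should not be read as a direct measure of processivity. Keep poly(C) with GTP for questions about initiation and abortive products.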